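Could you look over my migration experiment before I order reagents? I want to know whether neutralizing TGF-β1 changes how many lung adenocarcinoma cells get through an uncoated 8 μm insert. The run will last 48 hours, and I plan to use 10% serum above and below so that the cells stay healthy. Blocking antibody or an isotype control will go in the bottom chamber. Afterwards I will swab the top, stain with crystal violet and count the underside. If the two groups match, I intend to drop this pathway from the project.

Add a count of the lower-well floor before you let this experiment decide anything. In assays this long, with serum on both sides, human carcinoma cells cross the membrane and drop into the well beneath. TGF-β1-blocking antibody in the bottom chamber raises the number on the floor, and it can do so while the underside count stays flat. Your current design could therefore miss the very response you are looking for.

Here is how I would run it.

1. Set up the antibody and isotype wells as you describe, with equal seeding. Label the plate as well as the inserts, so that each membrane can be matched to its well.
2. At 48 hours, lift out the inserts and keep the plate. Look into the wells under the microscope and note any settled or floating cells.
3. Swab, fix, stain and count the membranes in your usual way.
4. Remove the medium from the lower wells and fix their floors with 70% ethanol.
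5. Wash twice with PBS.
6. Count eight random fields per floor at 100×. This covers attached cells only, since floating ones leave with the medium.
7. Complete three independent experiments, and present the floor and underside results for both groups.

Expect few cells on the isotype floors, because drop-off is low with serum alone, and expect more with the antibody. A sparse control well is no reason to skip the treated ones.

Describe a rise as more cells reaching and populating the lower well. Weakened anchoring makes crossed cells fall off, but extra crossing or better survival and growth on the floor could also contribute, so this count alone does not identify the mechanism.

Base the project decision on both counts, and keep TGF-β1 in the project if the floor count rises, even with identical undersides.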